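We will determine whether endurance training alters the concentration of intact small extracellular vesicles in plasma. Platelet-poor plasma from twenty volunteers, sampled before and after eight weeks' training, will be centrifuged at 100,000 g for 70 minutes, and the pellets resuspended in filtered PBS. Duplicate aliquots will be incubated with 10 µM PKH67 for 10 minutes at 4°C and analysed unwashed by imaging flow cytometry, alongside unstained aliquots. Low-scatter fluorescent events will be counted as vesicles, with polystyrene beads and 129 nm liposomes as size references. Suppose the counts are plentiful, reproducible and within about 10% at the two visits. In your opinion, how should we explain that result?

PKH67 is a lipophilic dye that partitions into hydrophobic material, whether or not that material is an intact vesicle. It also forms fluorescent particles of its own in salt solutions, and these overlap small vesicles in size and scatter. At 10 µM with no wash, those particles will enter the instrument with the sample.

Could labelled non-vesicular material be abundant enough to matter? Here it could readily dominate. A single ultracentrifugation of plasma brings down protein aggregates and some lipoproteins, and lipoproteins outnumber vesicles in the starting plasma by orders of magnitude. Both can take up the dye. Unstained aliquots reveal only autofluorescence, while beads and liposomes provide size references, so none of these controls identifies the counted events.

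The stable counts therefore cannot be taken to mean that training leaves vesicle concentration unchanged. The same amount of dye added to similar plasma pellets could give plentiful, reproducible events at both visits. If vesicles made up a tenth of those events, for example, even a doubling would raise the total by only 10%.

Run dye in buffer alone and in vesicle-depleted plasma to gauge the background. Then repeat the comparison using tetraspanin antibodies together with an esterase-activated dye such as calcein AM, confirming that the double-positive events disappear with detergent and fall in proportion on dilution. Until then, the effect of training remains unanswered.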